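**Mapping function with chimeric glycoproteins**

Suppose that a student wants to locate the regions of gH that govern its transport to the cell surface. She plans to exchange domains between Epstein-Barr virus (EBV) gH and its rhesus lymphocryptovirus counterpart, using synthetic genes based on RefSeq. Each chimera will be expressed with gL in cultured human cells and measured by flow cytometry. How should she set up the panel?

A chimera inherits every peculiarity of its parents, so the parental sequences must be settled before any junction is chosen. Rhesus gH in RefSeq NC_006146.1 carries five residues near position 614 in place of four different ones in PX501811, an infectious clone of the same strain. The RefSeq form reportedly expresses much less well from mammalian constructs, probably because of this segment, although the link is unproven. A weak signal that follows the rhesus C-terminal region could thus be mistaken for a species difference.

The student should translate her rhesus design and compare it with PX501811 at each position around 614. Neither high overall identity nor an open reading frame distinguishes the versions, and sequencing only confirms that she received what she ordered.

She should then measure total and surface gH for both parents with identical vectors, tags and gL supply, since equal expression with EBV gH cannot be assumed for either version. The panel should be designed from the PX501811 parent and interpreted against those measured baselines.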